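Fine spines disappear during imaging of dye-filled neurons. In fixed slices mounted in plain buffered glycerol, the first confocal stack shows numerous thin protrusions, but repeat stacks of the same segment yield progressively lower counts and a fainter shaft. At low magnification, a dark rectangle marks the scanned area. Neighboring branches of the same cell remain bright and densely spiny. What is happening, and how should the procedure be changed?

This is photobleaching. The dark rectangle matches the scan, and thin spines vanish first because they contain the least dye.

Remount in an antifade medium compatible with your dye, such as ProLong Glass or buffered 90 percent glycerol with 0.5 percent n-propyl gallate. Focus and adjust settings on a branch you won't count, then take one stack per segment using low laser power, about 1 microsecond dwell time and minimal averaging. Two successive test stacks should give matching counts. If fading persists, use a more stable dye, such as Alexa Fluor 568.

For existing data, keep only first stacks with little prior exposure. Bleached segments won't recover, so sample fresh branches.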